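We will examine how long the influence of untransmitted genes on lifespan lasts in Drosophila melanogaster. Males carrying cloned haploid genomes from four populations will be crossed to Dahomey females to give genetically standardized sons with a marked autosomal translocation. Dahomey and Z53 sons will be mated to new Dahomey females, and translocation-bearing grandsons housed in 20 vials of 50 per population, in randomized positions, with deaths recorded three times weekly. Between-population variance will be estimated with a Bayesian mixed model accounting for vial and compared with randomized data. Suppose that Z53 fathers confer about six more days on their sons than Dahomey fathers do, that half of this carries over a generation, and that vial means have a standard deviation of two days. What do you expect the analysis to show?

Your readout responds to any consistent difference between the two sets of grandson vials, so the first question is whether there is anything to inherit. If Dahomey and Z53 fathers had similar effects on sons, a null result in grandsons would say nothing about persistence. Your supposition removes that worry, because six days halved leaves three. With 20 vials per population and an SD of two days among vial means, the standard error of the difference is about 0.63 days. The carried-over effect would have to fall below roughly 1.3 days before you were more likely to miss it than find it.

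Ordinary inheritance could mimic the signal, but following the translocation through males, which do not recombine, excludes the original cloned major chromosomes. Both groups draw their other major chromosomes from Dahomey females. The tiny fourth chromosome is an unlikely source of three days, and randomized positions deal with incubator gradients.

The remaining concern is that two populations provide only one degree of freedom for a variance. Its posterior will be broad and sensitive to the prior, and even randomized data can give a long upper tail, so overlapping intervals would not indicate absence. This limits how well you can size the variance, but leaves the evidence for a difference intact. With no carry-over, the groups would usually lie within about 1.3 days of each other, and your estimate would sit among the randomized ones.

I expect Z53-derived grandsons to live about three days longer, with a rough 95% interval of 1.7 to 4.3 days. The variance estimate, though imprecise, should exceed nearly all those obtained by shuffling whole vials between populations. Report the direct population contrast alongside it, as that will be your clearest evidence that the effect persists to grandsons.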